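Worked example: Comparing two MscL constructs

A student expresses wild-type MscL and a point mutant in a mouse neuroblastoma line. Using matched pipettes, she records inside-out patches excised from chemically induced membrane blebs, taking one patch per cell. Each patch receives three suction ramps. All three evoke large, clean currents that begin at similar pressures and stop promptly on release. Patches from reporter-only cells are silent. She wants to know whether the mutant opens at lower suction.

Average the three thresholds from each patch and compare the constructs directly. For every sweep that returns to baseline, read the measured pressure at the first evoked current, preferably with the construct's identity concealed. Report the difference between group means with a confidence interval, treating each cell as one observation. State the pipette size and ramp rate, since both can affect the opening pressure.

More elaborate treatment is needed in cell-attached recordings from intact cells. There, initial ramps often produce small, ragged bursts at high suction, probably because the cytoskeleton opposes stretch. These partial responses can conceal a difference between variants, so suction is repeated until full responses appear, and the two classes are scored separately.

These patches, however, were excised from blebs, where the membrane has already separated from its cytoskeletal support. The traces agree with that description, being full from the outset and steady in threshold. Further cycling would add time and risk the seal for little gain. The first ramp is as valid as the third, and the existing recordings can answer her question.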